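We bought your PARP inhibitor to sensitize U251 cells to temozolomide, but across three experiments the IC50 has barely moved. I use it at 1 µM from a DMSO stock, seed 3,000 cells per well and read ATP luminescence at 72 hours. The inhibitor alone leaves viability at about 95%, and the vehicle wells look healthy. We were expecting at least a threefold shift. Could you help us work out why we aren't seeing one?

My best bet is that 72 hours is too short. U251 cells have little MGMT, so temozolomide kills mainly through O6-methylguanine, which needs at least two rounds of replication to become lethal. Meanwhile, arrested cells enlarge and still contain plenty of ATP. Seed about 500 cells per well and read at six or seven days, refreshing the inhibitor on day three.

Next, the inhibitor may not be doing enough. Strong trappers such as talazoparib sensitize best, and 1 µM is usually ample for olaparib but can be marginal for veliparib. Try 0.3, 1 and 3 µM, added an hour before temozolomide, and normalize each curve to its own inhibitor-only control. The quickest activity check is a PAR blot after ten minutes of 1 mM peroxide, where pretreatment should abolish the signal. If it doesn't, send us the lot number.

Temozolomide also hydrolyzes within hours in medium, so dilute a fresh DMSO aliquot just before dosing. Cover roughly 1 to 500 µM with matched DMSO, at 0.5% or less, since solvent toxicity can pull both curves together.

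If PARP is inhibited but the shift stays small, run a 10 to 14 day clonogenic assay and include T98G. Sensitization is often greater in resistant lines, so threefold may be optimistic for your U251.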